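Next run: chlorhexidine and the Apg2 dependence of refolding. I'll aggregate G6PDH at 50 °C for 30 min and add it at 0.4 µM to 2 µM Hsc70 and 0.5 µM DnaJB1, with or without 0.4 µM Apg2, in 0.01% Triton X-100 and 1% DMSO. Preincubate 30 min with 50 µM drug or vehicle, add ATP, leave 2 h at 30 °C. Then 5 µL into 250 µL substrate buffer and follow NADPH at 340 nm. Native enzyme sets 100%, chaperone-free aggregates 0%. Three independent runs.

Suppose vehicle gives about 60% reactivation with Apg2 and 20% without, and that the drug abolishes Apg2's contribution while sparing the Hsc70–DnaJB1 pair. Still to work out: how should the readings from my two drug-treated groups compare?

If this run misled you despite good controls, the likeliest blind spot would be chlorhexidine acting on G6PDH itself. Your native and chaperone-free references, as described, set the scale without showing whether drug-exposed enzyme retains its activity. Direct inhibition would then look like failed refolding.

Working back from the cuvette, 5 µL into 250 µL is a 51-fold dilution, leaving about 1 µM drug during the measurement. A reversible inhibitor would need low-micromolar potency or better, in the presence of substrates, to matter much, and nothing here suggests that. Lasting inactivation during the 2.5 hours at 50 µM would survive dilution, so it is the more credible route. However, chlorhexidine's general protein-precipitating action belongs mainly to much higher, antiseptic concentrations, and 50 µM is only about 0.0025%. Triton also reduces nonspecific inhibition by colloidal aggregates. I would regard substantial inactivation as possible but unlikely.

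Even if it occurred, both drug groups receive the same exposure, so it should scale them together. Losing half the enzyme activity would turn 20% and 20% into 10% and 10%. That would wrongly suggest that the Hsc70–DnaJB1 pair was also inhibited, but it would not open a gap between the groups. Native G6PDH carried through the same incubation with and without drug would reveal such a loss.

Under your supposition, expect the two drug-treated groups to give about the same NADPH slope, each corresponding to roughly 20% reactivation. The group with Apg2 falls from 60% to 20%, while the group without it stays at 20%, matching its vehicle control. Apg2's threefold stimulation disappears, and both groups remain above the chaperone-free baseline.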